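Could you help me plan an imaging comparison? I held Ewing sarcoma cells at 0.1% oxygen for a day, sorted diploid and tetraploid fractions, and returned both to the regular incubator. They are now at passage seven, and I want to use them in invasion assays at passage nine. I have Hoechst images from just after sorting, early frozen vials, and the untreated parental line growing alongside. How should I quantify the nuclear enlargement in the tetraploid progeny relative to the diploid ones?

Change your reference to diploids that never experienced hypoxia. Sorting records DNA content on the day, but it does not erase exposure. Exposed diploids can start with normal nuclei and enlarge over roughly six to ten passages, while unexposed diploids stay unchanged. Doubling nuclear volume at constant shape gives about 1.6 times the area, yet your two fractions could give a ratio near one because both have enlarged.

1. Sort diploids and tetraploids from both exposed and unexposed cultures, using a cell cycle reporter to separate tetraploid G1 from diploid G2/M cells. For the batch already growing, your untreated parental line is the fallback reference.
2. Image all four fractions and the parental line just after sorting, every few passages, and at passage nine. If you need exposed cells that are still diploid, thaw early vials and verify their ploidy.
3. Convert every nuclear area to log2(area / reference median), taking the median from unexposed diploids at the same passage.
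4. Set common histogram bins from the pooled values, allowing for large nuclei in both exposed fractions. Report each median ratio and the proportion above the reference's 95th percentile.
5. Check that the reference holds steady. If the exposed fractions overlap, your early images will show which moved. Late overlap alone demonstrates neither a failed sort nor tetraploid reversion.
6. Confirm ploidy by DNA cytometry or chromosome counts. Check initial purity and repeat independent sorts, since a few contaminating tetraploids could take over a diploid culture.

Record exposure and passage for every invasion assay, because behavior can depend on both. The evidence for this drift is limited to nuclear areas in one line, so let your time course establish whether it happens in yours. Similar nuclear sizes need not mean similar karyotypes or invasiveness.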